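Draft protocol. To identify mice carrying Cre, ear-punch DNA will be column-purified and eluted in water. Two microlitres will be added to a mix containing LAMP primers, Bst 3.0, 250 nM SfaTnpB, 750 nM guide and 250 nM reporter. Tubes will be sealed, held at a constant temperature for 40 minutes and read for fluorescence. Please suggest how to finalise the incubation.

Comments. Tissue inhibitors are the usual concern with ear punches, but column purification should deal with them. More important is that making the product and sensing it happen under the same conditions. Where each activated sensor acts over and over, a small supply is sufficient, and conditions should lean towards the sensor's needs.

Your sensor is SfaTnpB. Although it functions alone at 55 °C, expect the combined reaction to yield DNA but no fluorescence from 54 °C upward. The reason may be thermal inactivation or an overload of amplicon. A conventional LAMP setting would have you recording carriers as wild type.

Because detection takes less amplicon than a visible ladder, the optimum can fall below both that stand-alone limit and LAMP's usual 50–65 °C. Expect about 48 °C, and establish it for your primers as follows.

1. Run the complete mix every 2 °C from 42 to 54 °C, with about 1,000 copies and no-template controls. Settings below 46 °C are exploratory.
2. Compare reporter signal above control, without using gels or intercalating dyes to choose.
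3. Measure cleavage on fixed, heat-inactivated amplicon with and without primers and polymerase. If they interfere, lower primers to roughly a third and dilute the other LAMP reagents by 30%.
4. Repeat the cooler settings on a dilution series, selecting the one that consistently detects least template with negative controls.
5. Confirm against qPCR on carriers and non-carriers.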